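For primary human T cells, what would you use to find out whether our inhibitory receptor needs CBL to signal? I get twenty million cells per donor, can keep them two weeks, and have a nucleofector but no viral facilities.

I would knock out CBL by nucleofecting Cas9 ribonucleoproteins, which needs no virus and fits within two weeks. Include CBLB and double knockouts, because CBL-B is prominent in mature T cells and can cover for CBL.

Activate about ten million cells with CD3/CD28 beads for 48 hours, then remove the beads. On a Lonza 4D, start with one million cells in 20 µL P3 buffer, 40 pmol Cas9 and 100 pmol synthetic guide, using EH-115. Run two independent CBL guides separately, plus CBLB, the double and an AAVS1 cutting control, with two reactions each. Add warm medium promptly, since lingering in the buffer costs viability, and expand in about 100 U/mL IL-2. Confirm protein loss by western around day 7, aiming for at least 80%.

Around days 9 to 11, rest the cells overnight without IL-2. Restimulate with anti-CD3/CD28 plus your receptor's ligand or agonist antibody on the same surface, against a matched control protein. Measure phospho-ERK at 5 to 15 minutes and cytokines at 6 to 24 hours, and compare percentage inhibition within each genotype across at least three donors.

Titrate the anti-CD3, because these knockouts can be hyperresponsive and a saturating stimulus can make an intact inhibitory pathway look broken. Check surface receptor and CD3 too, since CBL proteins regulate trafficking. Loss of inhibition with both CBL guides at comparable activation supports a requirement for CBL, while loss only in the double suggests redundancy. If inhibition survives an efficient double knockout, neither is likely to be essential.

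If activation changes the biology you care about, edit resting cells and hold them in IL-7 for about a week, accepting slower protein loss. If editing is poor, combine two or three guides per gene. siRNA is a fallback, though partial knockdown makes a negative result weak. To confirm a positive result, electroporate CBL mRNA a day before the assay, comparing wild type with a RING mutant to test whether ligase activity matters.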